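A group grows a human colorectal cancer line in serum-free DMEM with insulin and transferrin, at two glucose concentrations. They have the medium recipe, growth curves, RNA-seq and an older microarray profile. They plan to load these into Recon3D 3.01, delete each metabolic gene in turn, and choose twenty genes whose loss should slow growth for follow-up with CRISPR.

A hasty ranking would miss dependencies in fatty acid synthesis, because the simulated cells would be consuming fat that was never in the flask.

The correct setup follows from how the growth curves arose. The cells built their membranes from a medium without lipids, so the model must do likewise. Its biomass phospholipids require the generic acyl groups Rtotal, Rtotal2 and Rtotal3. At steady state, production of each must equal its consumption. Yet nothing converts real acyl-CoAs into these placeholders, so production is zero and growth must be zero too. The default model escapes only because a triglyceride sink runs as a source. You must therefore remove that source and supply the missing link.

1. Close sinks, demands and all uptake except medium components and oxygen. Leave secretion bounds at their defaults.
2. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Four CoA groups enter, so four must leave. Replace the assumed equal shares with measured composition if available.
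3. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Test each donor with a temporary demand, since the pool needs all four. Check the octadecadienoyl isomer, because human cells cannot make linoleate.
5. Confirm phospholipid production and growth, then verify that closing all uptake leaves no ATP or carbon production.

Next, compare the two media. Uptake limits calculated as concentration divided by time can exaggerate glucose dependence. Without measured rates, you can cap each permitted reaction direction at α × expression score, summing isoenzymes and taking the minimum over subunits. Leave reactions without genes alone. Beforehand, replace zeros with (array intensity ÷ array median) × RNA-seq median, and give unmatched genes the maximum observed value. Lower α from a nonlimiting value until the growth pattern matches, and validate on separate measurements.

Now run the deletions. Treat lipid hits as provisional until tested, since they depend on the assumed pool.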